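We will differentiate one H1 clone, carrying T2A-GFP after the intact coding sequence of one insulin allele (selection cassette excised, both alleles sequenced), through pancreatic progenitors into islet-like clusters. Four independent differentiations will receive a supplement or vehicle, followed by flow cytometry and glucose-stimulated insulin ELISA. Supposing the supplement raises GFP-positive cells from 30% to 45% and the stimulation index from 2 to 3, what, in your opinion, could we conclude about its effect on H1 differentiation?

Islet differentiation and insulin secretion assays were developed on cells with unmodified insulin genes, and they assume normal transcription, proinsulin folding and granule release. This clone retains most of what they need: the coding sequence is intact, the cassette is gone and the second allele is unedited. However, T2A leaves a short peptide on the upstream protein, here at the end of the insulin A chain, which could impair folding or ELISA recognition of that allele's product.

Both arms carry this modification, and a constant loss of detectable insulin cancels in a stimulation index. To explain the result, the edit would have to cause substantial stress that the supplement specifically relieves. That is possible, but a vehicle baseline of 30% positive cells and an index of 2 is ordinary for these cultures and gives little sign of such a defect.

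The reporter also relies on insulin expression marking the desired cell, whereas immature cells making both insulin and glucagon will fluoresce too. This limits calling every green cell a beta cell, although improved glucose responsiveness argues against a gain consisting only of poorly functional cells.

Provided the differences hold across the four differentiations, the reasonable conclusion is that the supplement raises the insulin-expressing fraction by half and improves glucose responsiveness in this clone, and probably in H1 generally. Absolute secretion values should confirm that the index rose through greater stimulated release rather than only lower basal release. C-peptide and NKX6.1 staining in parental H1 would extend the claim to beta-cell identity in unedited cells.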